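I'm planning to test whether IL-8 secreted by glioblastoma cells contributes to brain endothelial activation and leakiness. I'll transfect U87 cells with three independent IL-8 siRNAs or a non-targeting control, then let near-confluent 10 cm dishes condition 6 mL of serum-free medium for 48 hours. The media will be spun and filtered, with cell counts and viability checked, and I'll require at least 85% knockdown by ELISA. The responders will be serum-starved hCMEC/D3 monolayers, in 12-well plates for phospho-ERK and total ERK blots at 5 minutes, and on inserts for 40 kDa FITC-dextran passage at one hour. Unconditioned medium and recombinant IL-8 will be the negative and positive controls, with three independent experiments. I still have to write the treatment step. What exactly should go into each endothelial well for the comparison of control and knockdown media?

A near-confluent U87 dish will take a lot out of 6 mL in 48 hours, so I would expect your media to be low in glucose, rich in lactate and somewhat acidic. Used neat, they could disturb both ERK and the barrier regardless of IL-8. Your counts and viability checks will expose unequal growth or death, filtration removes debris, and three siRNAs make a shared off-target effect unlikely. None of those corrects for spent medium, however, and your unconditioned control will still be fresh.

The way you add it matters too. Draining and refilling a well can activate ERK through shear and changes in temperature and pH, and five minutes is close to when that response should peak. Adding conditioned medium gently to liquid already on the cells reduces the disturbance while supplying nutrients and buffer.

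That also dilutes it, so how much should the cells receive? The comparison only works where less IL-8 gives less response. So many cells in so little medium might produce, say, 100 ng/mL, and an 85% knockdown would still leave 15 ng/mL, enough to stimulate its receptors. With VEGF and other factors also present, both media could hold your readouts near their ceiling, even at half strength.

I would first test control medium neat and at 1:3, 1:10, 1:30 and 1:100, going further if the response has not fallen. For each readout, choose a dilution below the plateau but well above baseline, and fix it for the three experiments.

Each well or insert then gets control or knockdown medium at that same final dilution in serum-free medium, added gently as a warm, equal volume to the liquid already there. Keep the three siRNAs separate and dilute the unconditioned medium identically. Include knockdown medium with recombinant IL-8 restored to the diluted control level, since rescue would tie any lost activity to IL-8 at that dose.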